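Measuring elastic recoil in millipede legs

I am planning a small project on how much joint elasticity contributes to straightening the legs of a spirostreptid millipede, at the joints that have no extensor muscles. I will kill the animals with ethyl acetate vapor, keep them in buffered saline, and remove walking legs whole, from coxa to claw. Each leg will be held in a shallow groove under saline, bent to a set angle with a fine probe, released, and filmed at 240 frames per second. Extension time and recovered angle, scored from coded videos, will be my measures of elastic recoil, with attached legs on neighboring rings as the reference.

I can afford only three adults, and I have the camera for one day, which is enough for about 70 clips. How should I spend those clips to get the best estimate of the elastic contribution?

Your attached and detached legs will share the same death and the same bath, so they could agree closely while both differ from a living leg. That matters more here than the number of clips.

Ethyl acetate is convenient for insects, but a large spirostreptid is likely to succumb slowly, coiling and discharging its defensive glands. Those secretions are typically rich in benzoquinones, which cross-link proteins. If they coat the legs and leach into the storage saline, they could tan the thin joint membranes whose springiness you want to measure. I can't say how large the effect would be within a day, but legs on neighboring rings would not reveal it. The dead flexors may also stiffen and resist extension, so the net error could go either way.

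Rinsing each animal and filming it promptly should limit both problems, but the two groups may share something more misleading. Does taking a leg off actually let its hemolymph out? If the coxa narrows where it meets the body, the leg could remain nearly sealed. Bending it would then raise the pressure inside, and it could spring straight with very little help from elastic tissue. More clips of whole legs would never resolve that.

I would give each animal 22 clips. Use four on attached references, then film six detached legs three times each, first whole, then without the coxa, then as a single joint with both neighboring segments cut open halfway along. Keep the joint, angle and hold time the same, and spare the membrane. That totals 66 clips, with four in reserve.

Take the recovery of the open joints as your measure of elastic recoil. If extension slows sharply or stops once fluid can escape, local pressure was probably doing most of the work, although the times won't give each mechanism's share of the force.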